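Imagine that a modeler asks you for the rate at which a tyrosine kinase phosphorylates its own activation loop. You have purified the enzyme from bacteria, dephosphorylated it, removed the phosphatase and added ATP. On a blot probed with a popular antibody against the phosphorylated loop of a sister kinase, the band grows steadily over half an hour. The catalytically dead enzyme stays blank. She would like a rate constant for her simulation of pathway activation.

A band like this grows as the enzyme puts phosphate on its own tyrosines, often several of them at different speeds. They all travel with the same polypeptide, so the band adds up whichever ones the antibody binds. The dead enzyme fills none of those sites and would be blank whichever ones you were detecting. Fit the curve now, and you may hand over a blend of reactions labeled as a single step.

Doesn't the family resemblance protect you, or all those citations? They do not. An antibody to HIPK2 phospho-Tyr361, used for the equivalent Tyr321 of DYRK1A, still binds bacterially made DYRK1A lacking that tyrosine. That is a qualitative observation, and it cannot tell you how large the problem is for your enzyme.

So before fitting, change your loop tyrosine to phenylalanine. Prepare that mutant, wild type and the dead enzyme in the same way, and run their time courses together. Probe with each candidate antibody, with a general phosphotyrosine antibody and for total kinase. At every time point, take away the dead enzyme's background and divide by total kinase. Skip the ratio if total kinase is scarcely above background.

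Now look at your new mutant. You want an antibody that sees wild type well and gives nothing on the mutant, while the general antibody shows the mutant gaining phosphate elsewhere. With that result, fit the wild-type curve as loop phosphorylation under your assay conditions.

If the mutant is blank with both antibodies, you may have merely inactivated it. If it still lights up with the candidate, that reagent reads other sites. Please don't subtract one curve from the other, because altering the loop can alter every rate involved.

In either case, identify the loop phosphopeptide by tandem mass spectrometry and follow it quantitatively. Until then, tell your modeler that you have a time course of tyrosine autophosphorylation with no residue attached.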